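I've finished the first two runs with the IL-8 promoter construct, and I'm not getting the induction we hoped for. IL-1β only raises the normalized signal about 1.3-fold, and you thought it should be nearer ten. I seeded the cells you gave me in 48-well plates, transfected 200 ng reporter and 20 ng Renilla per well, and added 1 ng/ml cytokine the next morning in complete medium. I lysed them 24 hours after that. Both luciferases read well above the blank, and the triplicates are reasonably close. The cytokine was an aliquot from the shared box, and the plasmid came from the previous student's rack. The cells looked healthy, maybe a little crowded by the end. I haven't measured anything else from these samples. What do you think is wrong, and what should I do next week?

My first suspect is the timing. IL-8 transcription peaks within hours, so by 24 hours the response has faded while crowded, transfected controls have built up background. Next come a dead cytokine aliquot, the wrong plasmid, and cells that respond poorly to IL-1β.

First look at your raw readings. If Renilla rose with treatment, normalization is hiding some induction. Then do this next week:

1. Send the plasmid for whole-plasmid sequencing, since that rack could easily contain an NF-κB site mutant.
2. Seed about half as many cells and compare 50 and 200 ng reporter, with 5 ng Renilla and equal total DNA. Stimulate for 6 hours, keeping one 24 hour set for comparison.
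3. Compare the shared IL-1β with a fresh vial at 1 and 10 ng/ml, and include 10 ng/ml TNFα. Store the new stock in single-use aliquots with 0.1% BSA.
4. Treat spare wells for 3 hours for IL-8 qPCR, or save medium for ELISA.

If 6 hours works, just keep that protocol. If only fresh IL-1β works, discard the old aliquot. If only TNFα works, the cells probably lack a good IL-1 response, and we should try A549 or HeLa. If endogenous IL-8 rises but luciferase doesn't, the reporter is at fault, so make a fresh, endotoxin-free prep of a verified clone. Bring me the raw numbers either way.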